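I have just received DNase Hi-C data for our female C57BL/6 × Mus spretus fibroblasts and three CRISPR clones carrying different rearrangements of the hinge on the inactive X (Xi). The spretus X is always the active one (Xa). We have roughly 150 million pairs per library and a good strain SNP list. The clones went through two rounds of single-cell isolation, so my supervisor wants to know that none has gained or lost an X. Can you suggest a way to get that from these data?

Most people would add up all the read ends on each X and divide each clone's ratio by the parent's. That can make a normal clone look aneuploid. Cis pairs, whose ends lie on one chromosome, overcount the Xi, possibly because folding affects their recovery. The excess can be larger after a structural edit, so dividing by the parent may still leave a false gain of around a tenth. Autosomal normalization cannot remove an effect specific to the X either.

Base your estimate on trans pairs, and treat each library separately.

1. Deduplicate, and require mapping quality of at least 30 on both sides.
2. Retain only pairs connecting different chromosomes, and discard those connecting the two Xs. This is the filter that matters most.
3. Label each end C57BL/6 or spretus from the SNPs in that end alone. A mate on another chromosome cannot tell you its allele.
4. Tally C57BL/6 ends as I(c) and spretus ends as A(c) for each chromosome c. Plot I(c)/A(c) and reject autosomes that clearly stand apart, even in the parent.
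5. Compute Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)], with sums over the accepted autosomes. The denominator handles general allelic mapping bias.
6. Divide each autosome's ratio by that same denominator to see how much scatter around 1 is normal. An additional Xi gives roughly 2, an additional Xa 0.5 and a lost Xi 0, with mixed cultures in between.
7. Rerun the calculation on all pairs, cis pairs and cis pairs spanning at least 20 kb. A surplus that vanishes in trans points to a contact artifact.

This approach rests on only a few related lines. Trans counts might also respond to compaction or position, and could miss a small abnormal subpopulation, so compare with genomic DNA or ChIP input if you can. Use chromosome spreads to tell 1:1 from 2:2, and Xist RNA FISH to confirm inactivation.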